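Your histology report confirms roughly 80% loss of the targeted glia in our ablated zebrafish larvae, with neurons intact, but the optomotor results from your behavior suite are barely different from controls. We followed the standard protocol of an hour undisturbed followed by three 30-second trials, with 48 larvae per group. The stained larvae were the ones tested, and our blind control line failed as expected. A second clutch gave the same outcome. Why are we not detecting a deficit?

Most likely, the standard protocol is too easy for these larvae. Your histology, blind controls and second clutch make failed ablation or a broken assay unlikely. However, the blind line only shows that we can detect a complete loss of vision. Glia clear potassium and glutamate and support metabolism, all of which matter most during sustained activity. An hour of rest followed by 90 seconds of stimulation may never tax them.

I would next run the three usual trials as a baseline, then 20 to 30 minutes of continuous moving gratings, reversing direction regularly so the larvae keep swimming. Repeat the standard trials immediately and after 5, 15 and 60 minutes of rest. Pilot this on controls and choose a duration they just tolerate. Compare each larva with its own baseline, using the group by time interaction as your main test. Faster decline or slower recovery would support this explanation. Before booking, check the existing data by trial, since a drop from the first to the third would be an early hint.

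The second possibility is that a strong grating hides reduced sensitivity. Test rested larvae at roughly 5, 10, 25, 50 and 100% contrast, and with finer stripes. A shifted curve in rested animals points to a sensory deficit, whereas one that appears only after prolonged stimulation points to failing support. Examine latency and bout structure too, because larvae can reach the same overall score by swimming differently.

Third, the surviving 20% may be sufficient, particularly if they sit in the relevant circuit or are regenerating. If larvae were tracked individually, plot performance against regional glial loss. You could then strengthen the ablation or test sooner after it, giving any ablation drug to nontransgenic siblings as well.

If all of this is normal, use calcium imaging during prolonged stimulation, or electroretinography if the targets are retinal. Normal results there would suggest that this response really does tolerate substantial loss of these glia.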